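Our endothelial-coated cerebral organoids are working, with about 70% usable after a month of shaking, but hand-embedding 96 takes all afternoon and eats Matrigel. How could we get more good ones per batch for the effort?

I'd try embedding in bulk, since 70% usable is already respectable and the bigger saving is in labour. Suspend about 20 organoids in 200 to 300 µL of your current cold gel and cell mix, spread it as a thick patch in a low-attachment six-well plate, and nudge them apart. Set for 30 to 45 minutes, keep your usual static period, then cut them apart before shaking, leaving gel around each. Keep the final gel concentration unchanged, and remove carryover medium, because weakened gel sheds on the shaker.

If you need individual drops, use a silicone dimple mould and a repeating pipette with chilled tips, and try 15 µL each. Work in batches of 24 and remix often so the cells don't settle.

For the greatest Matrigel saving, coat organoids with endothelial cells overnight in low-attachment U-bottom plates, then culture with about 2% Matrigel added to cold medium. This suits a multichannel pipette, but you lose the surrounding gel scaffold, so networks may differ.

Whichever you choose, discard undersized organoids and those without smooth, bright neuroepithelium before embedding. Also note why the other 30% fail. If it's mostly fusion, fewer per well is an easy gain.

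Run 24 the new way beside 24 as usual, and compare usable organoids per hour and per millilitre of Matrigel at one month, including CD31 coverage.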